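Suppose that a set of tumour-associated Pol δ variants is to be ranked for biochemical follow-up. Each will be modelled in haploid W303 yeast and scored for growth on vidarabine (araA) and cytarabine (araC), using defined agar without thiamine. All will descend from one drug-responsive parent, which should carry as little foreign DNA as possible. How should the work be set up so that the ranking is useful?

Build the parent by integrating human adenosine kinase (ADK) and human deoxycytidine kinase (DCK). Yeast has too little kinase activity to activate these drugs, but takes up enough unaided, so this pair makes it sensitive. Adding the hENT1 transporter, as in thymidine-labelling strains, costs a gene that sensitisation does not require.

Next, titrate each drug over about 10–400 μM on transgene-free cells, the parent and its Pol δ proofreading mutant. Rank the variants at a concentration that inhibits that mutant while sparing the parent, adding a higher one to look for milder defects.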